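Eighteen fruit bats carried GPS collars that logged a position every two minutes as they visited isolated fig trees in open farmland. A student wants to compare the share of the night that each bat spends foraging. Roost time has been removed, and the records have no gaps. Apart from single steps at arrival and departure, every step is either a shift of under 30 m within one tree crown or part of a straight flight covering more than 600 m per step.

**1. Most people would first fit one hidden Markov model to all the bats, with a search state and a transit state. When does that mislead?**

It misleads when animals search loosely around patches as well as tightly inside them. Some of the slow, winding movement is then scored as transit, by different amounts in different animals, so a wide searcher appears to forage less. Such tracks call for comparison with a pooled model containing focused search, broad search and transit.

**2. Could that be happening with these bats?**

No. They either stay within a crown or fly fast and straight, so there are no winding stretches of intermediate speed for transit to absorb. The arrival and departure steps merely straddle a change of activity.

**3. How should the student proceed?**

She should fit the pooled two-state model, using gamma step lengths, wrapped Cauchy turning angles and multiple starting values. She can then decode the tracks and compare each bat's fraction of search steps. These represent putative foraging, since a bat in a tree may also be resting.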